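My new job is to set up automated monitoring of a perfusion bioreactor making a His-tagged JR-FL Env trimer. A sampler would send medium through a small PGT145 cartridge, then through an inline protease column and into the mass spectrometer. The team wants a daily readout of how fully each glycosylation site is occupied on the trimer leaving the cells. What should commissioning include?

An occupancy value describes only the molecules that purification delivers. With BG505 trimer, PGT145 capture yields values more than 20% above those from tag capture and sizing at a few positions, including some nowhere near the apex. Whether that carries over to JR-FL in our reactor is something I must check, and a steady daily trace won't tell me.

I'll draw one large sample and put half through the cartridge. The rest will go over Ni-NTA and then size exclusion, so I can collect trimer apart from monomers and dimers. Both will get the same digestion and acquisition in replicate, and I'll compare each site separately, gp41 included. Any difference beyond error gets retested on a second draw.

If it holds, the report will carry both values under their route names, since I'd have no basis for declaring the nickel result the better one. Finished batches will be measured after whichever purification makes them. For monitoring secretion, I'll approve the cartridge as the sole readout only if the routes agree.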